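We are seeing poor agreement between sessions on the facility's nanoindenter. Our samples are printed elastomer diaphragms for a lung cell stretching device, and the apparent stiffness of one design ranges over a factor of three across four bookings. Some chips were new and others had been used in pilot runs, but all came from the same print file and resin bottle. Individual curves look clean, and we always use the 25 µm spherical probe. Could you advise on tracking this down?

I would first suspect real differences between chips, since stretching, medium and sterilisation can all alter an elastomer's modulus or tension. Replot your results by chip history and by whether each was measured wet or dry, then measure three new and three used chips in one booking, remounting and repeating one of each.

- If new and used chips separate, use is the likely cause. Compare only chips with matched soaking, sterilisation and cycling.
- If wetness varied, measure one new chip dry and then immersed. Immersion alone can make slender printed IP-PDMS beams several times less stiff, though your diaphragms may behave differently. If the stiffness shifts, measure every chip in medium.
- If new chips disagree, check thickness, post-cure and age. Bending stiffness scales with thickness cubed, so a 45% difference gives threefold, even from one file.
- If remounting changes the result, look at clamping and probe position. Locate the centre from the edges, mount consistently and leave ports open to avoid trapped pressure.
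- If everything agrees that day, suspect calibration or session conditions. Recalibrate on glass in the measurement medium, and fix the temperature, depth and speed. Check the entered spring constant too, as the facility may own several 25 µm probes.

Clean curves can still be fitted with the wrong model. A suspended diaphragm deflects as a whole, so report the force versus displacement slope over a fixed range, and reserve Hertz fits for thick, supported material.

Bring a reference PDMS slab to every booking to expose instrument drift. If the scatter persists, measure diaphragm bulge against pressure, which is also closer to how your cells are stretched.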